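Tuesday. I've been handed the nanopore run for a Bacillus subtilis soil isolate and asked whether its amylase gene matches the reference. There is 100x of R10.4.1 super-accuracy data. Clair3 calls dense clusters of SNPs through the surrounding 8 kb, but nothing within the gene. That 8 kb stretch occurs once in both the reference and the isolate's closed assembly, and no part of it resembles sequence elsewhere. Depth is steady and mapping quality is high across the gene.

Do I trust an absence of calls with so many SNPs nearby? I would hesitate if this were also a long repeat, since reads from a second copy could land here and dilute a true allele below calling. But the region is unique in both genomes, so there is no second copy to supply them. Clair3 generally copes well with dense variation alone.

The ordinary reading holds. The gene is well covered by confidently placed reads and has no calls, so I'll report that it matches the reference and attach the neighbouring SNPs.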